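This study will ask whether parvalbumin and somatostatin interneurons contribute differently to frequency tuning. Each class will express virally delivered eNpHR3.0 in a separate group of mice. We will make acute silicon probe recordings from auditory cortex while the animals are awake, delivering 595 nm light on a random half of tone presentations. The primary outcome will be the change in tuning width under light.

Analysis will begin by testing whether control trials represent unaltered cortex. Strong halorhodopsin silencing here can eliminate sound responses and produce lasting bursting, which randomization cannot expose because all trials share it. The evidence is a single laboratory's unquantified observation, and results differ between laboratories, so we will check every session.

Spontaneous activity and reference tone responses will be recorded before any light. Brief pulses in silence will then increase from dim to the lowest intensity that visibly raises spontaneous firing. We will accept increases of 25–100% and match the two groups on this increase, since equal brightness need not give equal suppression. That range is a working criterion and does not guarantee safety.

Illumination will run from 500 ms before tone onset until 300 ms after offset. Firing in the 200 ms preceding each tone will be subtracted before tuning is calculated.

Light-off rate, burstiness and evoked responses will be compared with the initial recording after calibration and at the session's close. If any shifts persistently, we will exclude the subsequent data and first try less light in an unexposed mouse.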